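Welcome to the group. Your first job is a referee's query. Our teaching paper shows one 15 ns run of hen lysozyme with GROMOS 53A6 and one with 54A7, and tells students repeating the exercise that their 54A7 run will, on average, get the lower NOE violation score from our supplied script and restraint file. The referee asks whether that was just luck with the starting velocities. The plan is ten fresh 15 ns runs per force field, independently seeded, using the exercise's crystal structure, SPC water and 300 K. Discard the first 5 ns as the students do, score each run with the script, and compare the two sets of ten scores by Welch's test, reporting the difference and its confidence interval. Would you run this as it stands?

The claim under review is narrow: students following this exercise will, on average, obtain a lower score with 54A7. The test should therefore sample the same variation that students will encounter.

The most tempting objection is that 15 ns cannot converge lysozyme's conformational ensemble. A protein released from its crystal coordinates will mostly explore nearby states in that time, and may still be relaxing after 5 ns. However, each student's protein starts from the same place and has the same time to move. Longer runs or varied starting structures would answer a different question. Nor does the shared structure undermine independence, because different initial velocities send chaotic trajectories apart rapidly, giving independent draws from exactly the distribution the referee is asking about.

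The script sees only coordinates and restraints. Its treatment of distance averaging, and of hydrogens absent from a united-atom model, could affect how well the score represents agreement with experiment. But both force fields use the same united-atom representation, and the promise concerns the output of this particular script. Those choices would matter for a claim of general physical superiority, which is not being made.

Statistically, correlation between successive frames causes no false replication, since each run contributes one score. Welch's test allows one force field to scatter more than the other. An occasional loop excursion could skew the scores, but the test tolerates moderate skew with equal groups, and such runs belong in the student average. Ten runs per group might not resolve a very small difference, although the confidence interval would show that directly. Using fresh runs also keeps the original, possibly lucky, pair out of the evidence.

None of these objections survives, so the plan should be run as it stands. Confidence is high that it addresses the referee's question, with the teaching statement supported if the interval for the 54A7 score minus the 53A6 score lies wholly below zero.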